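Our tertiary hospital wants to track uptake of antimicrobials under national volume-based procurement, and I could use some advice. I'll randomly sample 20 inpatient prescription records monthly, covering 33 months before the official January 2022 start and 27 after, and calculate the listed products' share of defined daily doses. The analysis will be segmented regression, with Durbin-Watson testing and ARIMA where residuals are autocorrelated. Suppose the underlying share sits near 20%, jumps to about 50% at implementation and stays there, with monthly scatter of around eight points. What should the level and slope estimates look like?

Expect a baseline near 20%, an immediate level increase of about 30 percentage points, and a pre-policy slope and slope change both near zero.

With eight points of scatter and roughly independent residuals, the standard error of the level change will be about four points, giving a 95% interval of roughly 22 to 38 if the estimate lands on 30. The pre-policy slope should fall within about 0.3 points per month of zero, and the slope change within about 0.5. Positive autocorrelation would widen those ranges somewhat, but a step this large should remain clear.

You might wonder whether the finding depends on placing the break exactly at January 2022. That matters when an effect is small or a rollout is gradual. Here the date is fixed by the policy, the jump coincides with it, and the step is nearly four times the monthly scatter. Moving the break a month either way would misassign one of 60 observations, trimming the estimate by roughly four points and tilting one segment slightly. The increase would still be unmistakable, so keep the official date.

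Fit the model with time, a post-policy indicator and time since implementation, using ARIMA errors if the residuals call for them. Report an abrupt, sustained rise from about one fifth to one half of defined daily doses. A nonsignificant slope change is what you should expect when uptake happens at once and then holds.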